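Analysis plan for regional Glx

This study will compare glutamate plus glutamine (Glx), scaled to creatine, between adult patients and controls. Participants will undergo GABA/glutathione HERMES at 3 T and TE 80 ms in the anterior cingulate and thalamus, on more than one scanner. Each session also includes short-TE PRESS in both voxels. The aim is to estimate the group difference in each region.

Outcomes. PRESS will supply the primary outcome. Glx from the GABA difference spectrum (DIFF) will be exploratory, and the sum spectrum (SUM) will provide a sensitivity analysis. These estimates will never be pooled, even when a PRESS scan is missing.

Rationale. SUM is attractive because it retains all transients without subtraction. However, DIFF uses those same transients and usually has a lower between-subject coefficient of variation (CV = SD/mean) in adults. SUM can also depend on linewidth. Neither reliably preserves the participant ranking given by PRESS, and neither rescaling nor tissue correction reliably restores agreement. We will therefore not interpret a lower CV as proof of accuracy.

Sample size. Each group requires about 16 × (CV/d)² participants for 80% power at two-sided α = 0.05, with CV and the expected difference d both in percent. Assuming a thalamic PRESS CV of 20% and a 10% difference gives 64 per group. Assumed CVs of 35% for DIFF and 55% for SUM would require 196 and 484.

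Blinded checks. Within each region and scanner, we will calculate every measure's CV and correlation with linewidth. Excess variation in the same participants will suggest measurement noise. We will also inspect frequency drift, which changes Glx co-editing in DIFF.

Group comparison. Each regional model will include group, linewidth and scanner. We will report whether spectral quality differs between groups.

Agreement. Each HERMES estimate will be compared with PRESS by consistency intraclass correlation and by Spearman correlation controlling for linewidth. Paired percentage differences will be regressed on pair means, with a slope suggesting proportional bias. Any substitution will require consistency above about 0.75.

Limitations. Our expectations rest on Siemens data fitted in Osprey, without ground truth or repeat scans. Findings across laboratories are mixed, so the analyst must verify and report the ordering of the three measures here.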